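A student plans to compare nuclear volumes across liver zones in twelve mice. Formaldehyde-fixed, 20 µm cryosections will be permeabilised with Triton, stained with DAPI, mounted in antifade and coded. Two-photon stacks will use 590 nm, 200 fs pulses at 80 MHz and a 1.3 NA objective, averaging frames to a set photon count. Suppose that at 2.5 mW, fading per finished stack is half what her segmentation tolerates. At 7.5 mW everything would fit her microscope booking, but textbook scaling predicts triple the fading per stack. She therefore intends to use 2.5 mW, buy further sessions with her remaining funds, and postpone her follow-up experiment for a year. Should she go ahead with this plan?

The predicted tripling assumes that signal rises with the square of power and bleaching with the cube. Tripling power then collects the same photons in a ninth of the time, with three times the fading. That scaling comes mainly from visible dyes under near-infrared excitation, and is usually explained by an excited molecule absorbing a further photon. It holds only while that extra step is far from saturation.

DAPI at 590 nm may not meet this condition. At 2.5 mW, each pulse carries about 30 pJ, which this objective concentrates to roughly 10¹⁷ photons per square centimetre. Excited-state absorption cross-sections of roughly 10⁻¹⁷ to 10⁻¹⁶ square centimetres are plausible for such a dye in the visible, although DAPI's value is uncertain. An excited molecule could therefore already be likely to absorb again within the same pulse. If so, more power adds little damage per excitation, bleaching becomes nearly quadratic, and fading at a fixed photon count changes little. Her margin allows a doubling, so even partial saturation could suffice.

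Other effects could work against higher power. Stimulated emission in DAPI's red tail could reduce signal, and two-photon absorption by protein or DNA could add damage, so the outcome cannot be calculated confidently. Heating should be slight at these powers in a thin section, and fixed tissue has no viability to lose. Saturation of the initial excitation could blur nuclear edges, but is unlikely given DAPI's modest two-photon absorption.

She should hold off buying sessions and first compare 2.5 and 7.5 mW on fresh, matched fields of a spare section, collecting complete stacks to the same photon count and measuring fading and nuclear volumes. If 7.5 mW stays within tolerance, she can use it throughout; otherwise her slower plan stands. Success is a real possibility rather than a certainty, but an afternoon's test is well justified before giving up a year.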